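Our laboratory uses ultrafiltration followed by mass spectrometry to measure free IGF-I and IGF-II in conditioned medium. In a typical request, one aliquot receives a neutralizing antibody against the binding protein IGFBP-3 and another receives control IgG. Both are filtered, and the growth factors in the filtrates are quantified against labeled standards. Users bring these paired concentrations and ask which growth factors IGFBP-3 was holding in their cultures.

Establish that the antibody releases each growth factor before interpreting the filtrates. Anything still bound stays above the filter, so failed release can look exactly like an empty pool. Overlapping binding sites and a "neutralizing" label do not rule this out. Selective release has little direct evidence behind it, from a different protein, so test each new combination.

1. Coat wells with IGFBP-3, block them, and load each IGF separately, starting at 2 ng/ml for two hours at room temperature. This order matters most, because an antibody that prevents binding may leave existing complexes intact.
2. Incubate for about six hours with IGF alone, IGF plus isotype, or IGF plus antibody at doses spanning the sample exposure. Keep IGF constant so that dilution is not mistaken for release.
3. Wash, then add biotinylated anti-IGF antibody and streptavidin-HRP. Require a clear, unsaturated signal from bound IGF, since otherwise a loss could go unseen.
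4. Subtract background and calculate 1 − (antibody signal / isotype signal) for each IGF. Ignoring turnover, the rise in a sample is roughly its bound pool times the fraction displaced, although that fraction may differ in solution.
5. Run standards through the filter with and without antibody to exclude interference. Separately, add excess IGFBP-3 to confirm that bound IGF is excluded. Expect a free fraction near Kd / (Kd + R), where R is the molar concentration of binding sites. Neither check demonstrates release.
6. Interpret each IGF separately. Displacement with a rise supports sequestration but does not give the pool size. Displacement without a rise suggests a small pool or rapid loss. A flat result without demonstrated displacement is inconclusive.
7. For a resistant IGF, use a validated displacer, assay its complexes, or knock down IGFBP-3 in the cells, because these routes do not depend on the original antibody.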